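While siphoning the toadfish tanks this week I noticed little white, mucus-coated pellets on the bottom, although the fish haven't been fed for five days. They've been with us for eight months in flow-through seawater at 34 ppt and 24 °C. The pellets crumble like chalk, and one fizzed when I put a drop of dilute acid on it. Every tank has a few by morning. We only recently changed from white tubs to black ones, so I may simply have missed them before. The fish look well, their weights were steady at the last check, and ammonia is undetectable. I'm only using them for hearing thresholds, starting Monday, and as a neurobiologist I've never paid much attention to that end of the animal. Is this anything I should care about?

No, this is normal. They're almost certainly calcium carbonate pellets, hence the fizz. Marine bony fish drink seawater to stay hydrated, and their intestines secrete bicarbonate, which precipitates the swallowed calcium and helps them absorb water. They pass the result wrapped in mucus whether or not they've eaten, and toadfish are particularly well known for it.

The black tubs have just made the pellets visible. With steady weights and undetectable ammonia, there's nothing here to treat or test, and no reason to expect any effect on hearing thresholds. Siphon them out as usual and go ahead on Monday.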